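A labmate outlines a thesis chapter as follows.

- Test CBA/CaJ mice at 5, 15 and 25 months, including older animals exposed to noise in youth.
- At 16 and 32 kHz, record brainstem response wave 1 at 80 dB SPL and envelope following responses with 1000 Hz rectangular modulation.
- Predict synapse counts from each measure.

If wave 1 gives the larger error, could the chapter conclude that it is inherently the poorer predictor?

That conclusion would not follow. Across these groups, 80 dB understates how well wave 1 can predict broad synapse loss. At 60 dB SPL its error is smaller, and it performs about as well as a good envelope following response of the kind proposed.

The outline needs a 60 dB condition at both frequencies, using 5 ms tone pips and 512 trials free of artifacts. Add it before any cochleae are harvested, and write the chapter's conclusion from cross-validated errors that include that condition.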